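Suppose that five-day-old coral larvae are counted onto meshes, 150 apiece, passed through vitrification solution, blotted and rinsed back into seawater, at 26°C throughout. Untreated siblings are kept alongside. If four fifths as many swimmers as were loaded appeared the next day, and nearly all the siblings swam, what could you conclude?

Model answer: Survival is being inferred from a head count, which misleads if a treatment turns one individual into several living pieces. Vitrified and warmed coral larvae can apparently crack into small, normal-looking swimmers, inflating the count even when the number loaded is correct.

That kind of cracking, however, is thought to arise during cooling and warming. These larvae meet the solution but stay at 26°C, so they never become a glass, and the ordinary calculation applies.

At 24 hours, count the normally shaped larvae that swim forward, leaving out spinners and motionless bodies, and divide by 150. The supposed result means that about 80% survive the exposure and handling, with the untreated siblings showing little background loss.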